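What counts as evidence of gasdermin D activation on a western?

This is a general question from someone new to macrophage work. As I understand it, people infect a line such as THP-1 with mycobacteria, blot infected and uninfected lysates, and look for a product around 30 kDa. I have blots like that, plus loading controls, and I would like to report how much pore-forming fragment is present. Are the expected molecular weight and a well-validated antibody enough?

Best answer: They justify the phrase "an approximately 30 kDa GSDMD fragment," but nothing more specific. Validation tells you which protein an antibody sees. In these infections that protein can give two products within a couple of kilodaltons, both visible with different antibodies, and just one runs where the pore-forming piece does. Counting both exaggerates the amount, and counting the wrong one can create a false positive.

You need the known fragment on the same gel, made in the same cell type. For THP-1 macrophages, prime for four hours with LPS at 100 ng/mL and add nigericin at 20 µM for half an hour. Run the gel long and keep exposures light. Quantify whichever sample band travels with the known fragment, relative to your loading control, and list any neighbor separately as unassigned. Even a lone band needs this comparison, but if it is well resolved and aligned, normal densitometry is fine.

Support for the two-band pattern is narrow and confined to THP-1, so check other cells afresh. Also, cleavage doesn't establish pyroptosis. For that, test whether GSDMD knockout reduces LDH release.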